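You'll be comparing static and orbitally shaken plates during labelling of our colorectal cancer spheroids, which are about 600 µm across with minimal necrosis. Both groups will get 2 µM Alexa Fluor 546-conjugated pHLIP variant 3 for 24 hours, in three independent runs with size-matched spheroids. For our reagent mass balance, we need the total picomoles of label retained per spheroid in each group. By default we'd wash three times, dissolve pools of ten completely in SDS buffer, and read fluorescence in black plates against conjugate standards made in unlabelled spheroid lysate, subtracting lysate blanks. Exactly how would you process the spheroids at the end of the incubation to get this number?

Because you need a total per spheroid, the number could mislead only if label is lost, carried over or read with different efficiency between groups. Loss during washing is the most plausible route, since pHLIP insertion reverses when the pH rises. However, peptide that exits the bilayer tends to remain associated with its surface, and any that has been endocytosed over 24 hours is protected. Escape from the interior also requires diffusion through up to 300 µm of tissue with repeated membrane binding, which should be slow compared with brief washes. What you remove will mainly be free or loosely held material, which you would not count as retained.

Carryover is easy to estimate. A 600 µm spheroid occupies about 0.11 µl, equivalent to 0.23 pmol at the bath concentration, so a few microlitres of medium would matter. But if you leave 20 µl behind at each step and wash three times with 1 ml, the original 40 pmol falls below 0.001 pmol for the entire pool.

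Shaking may change how deeply the label penetrates, which would bias a reading from intact spheroids. Complete dissolution removes that dependence, and SDS disperses the peptide and relieves self-quenching. Your lysate-matched standards and blanks cover matrix effects and autofluorescence. Any proteolysis leaves the dye in the lysate, where it still counts as label, while size matching and minimal necrosis make unequal trapping in dead cores unlikely.

I see little risk of material bias, so I would use your default. Collect ten spheroids into a fresh tube, wash three times promptly with the same timing for both groups, and dissolve them completely in a known volume of SDS buffer. Read in black plates against your lysate standards, subtract the blanks, multiply the concentration by the total lysate volume and divide by ten. Compare the groups using the three runs as your replicates.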